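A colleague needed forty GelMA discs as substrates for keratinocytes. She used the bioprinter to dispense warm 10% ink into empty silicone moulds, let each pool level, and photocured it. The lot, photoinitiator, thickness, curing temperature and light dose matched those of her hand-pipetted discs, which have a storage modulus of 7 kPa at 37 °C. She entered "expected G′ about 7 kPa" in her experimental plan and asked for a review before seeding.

Marking these discs down to a few hundred pascals because they came from a printer would greatly understate their stiffness. That sort of reduction belongs to GelMA cured within a gelatin microparticle bath. There, particles probably lodge in the ink and melt out, and the gel can end up more than ten times softer than a casting, even at full infill.

Her ink went into empty moulds and levelled as a continuous liquid. No bath was present to leave pores or dilute it. The printer served as a pipette, so the discs are castings, made with the same composition and cure as her reference samples.

Her estimate of about 7 kPa should stand. As an ordinary batch check, she can measure a few spare discs at 37 °C, using the same soaking time, strain and frequency as before, and report their mean and spread. She should discard any with bubbles or uneven surfaces. The plan needs no correction, and she can go ahead with seeding.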